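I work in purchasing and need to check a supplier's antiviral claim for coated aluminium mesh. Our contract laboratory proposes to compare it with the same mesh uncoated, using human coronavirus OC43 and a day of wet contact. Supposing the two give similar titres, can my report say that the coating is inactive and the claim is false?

That would go too far. Bare stainless-steel filter cuts recoverable OC43 by about 4.5 log in a wet day, and your aluminium could have an effect of its own.

Request triplicate plastic dishes with the same inoculum and incubation. In mean log₁₀ titres, plastic minus bare measures the metal's effect beyond decay. Plastic minus coated is a nonstandard figure for the whole product, which you cannot attribute to the coating.

Given similar titres, you can safely write "no improvement over uncoated mesh in wet contact". Pay extra only if coated beats bare.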